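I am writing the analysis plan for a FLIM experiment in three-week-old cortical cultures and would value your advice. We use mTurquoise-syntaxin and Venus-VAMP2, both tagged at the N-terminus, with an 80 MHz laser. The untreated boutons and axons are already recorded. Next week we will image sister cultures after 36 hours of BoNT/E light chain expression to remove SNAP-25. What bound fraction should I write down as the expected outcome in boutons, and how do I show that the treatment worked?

A quick answer of zero would be about 15 percentage points too low, and would lead you to call a successful treatment a failure. Expect boutons to keep around half their binding while shafts drop almost to background.

Your untreated signal includes post-fusion cis complexes, about equally abundant in both compartments, and an extra pool confined to boutons. Your treatment should clear most of the first. A signal about the size of the second persists, because syntaxin and VAMP2 can associate without forming a complex capable of fusion.

1. Fit each decay with components near 0.5 and 3.5 ns. If your software ignores incomplete decay, multiply each amplitude by 1 − exp(−T/τ), using T = 12.5 ns and the corresponding lifetime. Divide the fast amplitude by the sum to obtain the bound fraction, A1.
2. Calibrate Venus-VAMP2 by immunostaining and keep both groups near endogenous levels. A1 grows roughly in proportion to acceptor.
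3. In your existing data, calculate A1(bouton) − A1(adjacent shaft). Avoid reference regions with docked vesicles, and use resting cultures in which cis complexes have equilibrated. The difference is usually 10–14 points.
4. Verify it with C-terminal tags on the same proteins. These detect only cis complexes, so they should read alike in boutons and shafts, and total minus cis should match step 3.
5. Write down your difference plus several points as the expected value for silenced boutons.
6. Demonstrate cleavage through loss of intact SNAP-25 staining and collapse of the shaft or C-terminal signal. Include a syntaxin/syntaxin pair, which should be negligible, to test for crowding.

Describe the surviving hotspots as probable binary complexes promoted by the active zone, noting that tethering may contribute. Do not treat them as a blank or as evidence of release readiness. If you add an acute time point, this prediction will not apply, because cis complexes may still be present.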